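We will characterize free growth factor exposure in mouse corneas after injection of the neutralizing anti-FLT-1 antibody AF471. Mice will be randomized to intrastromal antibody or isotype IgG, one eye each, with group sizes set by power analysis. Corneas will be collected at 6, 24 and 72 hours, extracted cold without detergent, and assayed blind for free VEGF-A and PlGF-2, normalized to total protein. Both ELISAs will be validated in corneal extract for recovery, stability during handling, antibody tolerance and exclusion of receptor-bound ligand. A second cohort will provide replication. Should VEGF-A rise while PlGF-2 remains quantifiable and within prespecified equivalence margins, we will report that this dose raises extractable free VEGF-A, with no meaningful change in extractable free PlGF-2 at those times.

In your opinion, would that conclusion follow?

Soluble FLT-1 in the cornea binds both VEGF-A and PlGF-2, so I might initially expect blocking it to raise both. Once released, however, either ligand can bind elsewhere, enter cells, diffuse away or be degraded. Their abundances and affinities also differ, so a rise in only one is plausible.

PlGF-2 has a basic tail that binds heparan sulfate and neuropilin. Newly displaced molecules could therefore attach to matrix or membranes and be discarded with the pellet after detergent-free extraction. Recovery measured in finished extract would not reveal that loss. This would undermine a claim that the antibody releases no PlGF-2, or that PlGF-2 signaling is unchanged. Your statement, though, concerns extractable free ligand, and matrix-bound material falls outside that quantity. The same reasoning covers the heparin-binding forms of VEGF-A.

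Next I consider the tube and the plate. Complexes could dissociate during handling, a capture antibody could strip ligand from its receptor, or carried-over AF471 could disturb detection. Your validation of stability, antibody tolerance and exclusion of receptor-bound ligand addresses those routes in the relevant matrix. An assay floor could make PlGF-2 look falsely steady, but you require it to be quantifiable and within equivalence margins.

Finally, injection injury could induce VEGF-A, and injected immunoglobulin adds to total protein, but the isotype group shares both effects. Blockade itself might increase VEGF-A production, which would still be an effect of this dose, since you do not attribute the rise solely to displacement. A brief PlGF-2 pulse before six hours could be missed, but you restrict the statement to the sampled times.

I think the conclusion would follow as worded, and I would go ahead as planned. I am fairly confident that the risk of misleading readers is low, because the remaining uncertainties concern tissue-bound pools and mechanisms about which your statement makes no claim.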